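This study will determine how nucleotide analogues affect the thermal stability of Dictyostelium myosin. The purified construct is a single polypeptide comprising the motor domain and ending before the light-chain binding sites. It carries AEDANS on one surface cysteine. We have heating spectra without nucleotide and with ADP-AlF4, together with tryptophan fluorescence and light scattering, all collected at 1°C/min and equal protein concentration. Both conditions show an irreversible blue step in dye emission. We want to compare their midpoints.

We will interpret the blue step conventionally, as movement of the dye into less polar surroundings when the protein denatures. That interpretation becomes unsafe when a labelled subunit can leave a noncovalent complex, because the liberated subunit may itself emit further to the blue. Our construct is one polypeptide with no light chains. Subunit release cannot contribute, so the analysis needs no free-subunit reference or release assay.

1. We will subtract buffer blanks from the spectra excited at 365 nm and calculate L = I450/I535. Taking a ratio reduces the influence of overall intensity changes during warming.

2. We will fit straight baselines below and above each transition. The normalized signal will be P = (L − Llow)/(Lhigh − Llow), with both baselines evaluated at the temperature concerned.

3. We will estimate the midpoint T0.5 and width d from P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Residuals will be inspected for shoulders that a single transition would miss.

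4. We will process tryptophan I320/I365 in the same way. Agreement between the two midpoints will support assigning the dye step to motor-domain denaturation. Any disagreement will be reported, since a dye at one site can miss changes elsewhere.

5. We will overlay the scattering curves. If scattering rises with L, we will describe the signal as consistent with burial in unfolded or aggregated protein, without claiming to distinguish those states.

6. We will subtract the nucleotide-free midpoint from the ADP-AlF4 midpoint and estimate uncertainty from independent repeat runs. A positive difference clearly exceeding that uncertainty will count as stabilization.

Because denaturation is irreversible, all midpoints will be reported as apparent values for this heating rate and concentration. We will not convert them into equilibrium unfolding free energies.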